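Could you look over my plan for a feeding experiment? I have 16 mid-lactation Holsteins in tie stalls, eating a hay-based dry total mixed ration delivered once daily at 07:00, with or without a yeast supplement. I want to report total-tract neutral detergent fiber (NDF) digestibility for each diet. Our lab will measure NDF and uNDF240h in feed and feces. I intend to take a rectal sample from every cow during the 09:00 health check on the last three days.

Your 09:00 samples would probably understate digestibility on both diets, by roughly one to three percentage points. Fecal uNDF240h, the fiber left after 240 hours of in vitro fermentation, tends to be lowest 0–4 hours after feeding and near its peak at about 12 hours. It swings proportionally more than fecal NDF, so calculated digestibility follows it. Adding cows or days at 09:00 only repeats the error.

Move collection to 15:00, eight hours after feeding, on all three days. If you can manage two visits, sample at 19:00 and at the next 07:00 delivery instead, so that the high and low roughly cancel. Pool equal dry weights for each cow, then calculate on a dry matter basis:

NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

The evidence for these times is thin, so also sample several cows every 2–3 hours around the clock and make composites. If your shortcut consistently falls on one side of each cow's composite, shift the time.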